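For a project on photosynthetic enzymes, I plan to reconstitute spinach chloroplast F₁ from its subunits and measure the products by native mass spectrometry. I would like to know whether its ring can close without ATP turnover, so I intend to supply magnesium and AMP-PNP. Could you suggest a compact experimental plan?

Which complexes appear can depend on the analogue. Acetobacterium woodii F₁ spectra show full rings with ATP, ADP or ATPγS, but at most α₂β₂γε with AMP-PNP. Labs' findings differ, and this isn't established for spinach, so compare all four on your wild type under identical conditions.

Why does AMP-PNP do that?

Nobody knows. It might impede the third αβ pair, or finished rings might disintegrate during measurement.

Get the ATP control working, and confirm absent rings in solution. Never infer a hydrolysis requirement from AMP-PNP alone. Make ADP your first ATP-free choice.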